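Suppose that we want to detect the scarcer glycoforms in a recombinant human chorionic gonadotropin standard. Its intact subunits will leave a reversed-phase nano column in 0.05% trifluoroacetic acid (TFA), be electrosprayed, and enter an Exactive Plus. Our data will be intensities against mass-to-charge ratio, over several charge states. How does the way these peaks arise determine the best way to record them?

A glycoform of mass M carrying z protons appears at M/z + 1.007. Attaching n TFA molecules moves it up by n × 113.993/z, with n from one to three. One species thus occupies several peaks, and dividing adduct intensity by parent intensity measures that splitting.

Halving or blending TFA still supplies the acid, and adducts persist. In-source collision-induced dissociation ought to detach it, but can fail, for unknown reasons. All Ion Fragmentation (AIF) at 10 eV lowers the ratio about tenfold for abundant alpha forms. It may detach the acid, although the visible adducts cannot account for the whole sixfold signal gain.

Collisions might also remove sialic acid, at 291.095 Da apiece. Natural glycoforms share that spacing, so only changed proportions reveal loss. We therefore need three runs with identical sample, column and source: no dissociation, in-source dissociation and AIF. We choose the mode that best improves ratio and signal without changing the pattern.

Finally, replacing TFA with 0.05% difluoroacetic acid, with AIF on, leaves adducts mostly undetectable. We do so if they still interfere and partial subunit co-elution is tolerable.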